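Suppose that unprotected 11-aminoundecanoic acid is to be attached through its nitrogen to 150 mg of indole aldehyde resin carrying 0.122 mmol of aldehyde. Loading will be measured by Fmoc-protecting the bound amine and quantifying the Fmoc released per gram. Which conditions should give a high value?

The Fmoc signal counts bound amines. Each comes from a reduced imine, and each imine forms from dissolved amino acid with loss of water. High loading therefore calls for a good solvent and a drying agent.

This amino acid barely dissolves in dichloromethane or THF, which leads to acetic acid/methanol. The reaction works there despite amine protonation. Since acid can attack molecular sieves, trimethyl orthoformate would seem to follow, but here the deduction fails: sieves give roughly triple the loading, for reasons still unknown.

So combine the resin with 5 g of 3 Å sieves and 5 mL of anhydrous methanol. Add 2.43 mmol of amino acid fully dissolved in 7.5 mL of glacial acetic acid, and shake horizontally for 18 hours at 37 °C. Decant the suspension, rinsing trapped beads from the sieves with its own supernatant.

Reduction releases hydrogen and can form HCN, so use a vented tube, a fume hood and cyanide waste collection. Add 229 mg of NaBH3CN in 2.5 mL of anhydrous methanol, stir for 18 hours at room temperature, and wash away all dust with methanol before the assay.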